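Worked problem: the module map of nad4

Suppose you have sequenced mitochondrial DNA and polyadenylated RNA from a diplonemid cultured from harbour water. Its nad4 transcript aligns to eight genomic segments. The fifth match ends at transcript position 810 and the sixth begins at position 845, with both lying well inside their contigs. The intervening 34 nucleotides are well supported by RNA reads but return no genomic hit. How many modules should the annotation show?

Do not count a ninth yet. Diplonemids often edit module ends so heavily that alignment stops before the true boundary. Take about 50 genomic bases following match five and 50 preceding match six, both in the transcript's direction. Lay them against the gap, anchored at their respective matches and without indels. Permit cDNA G over genomic A for A-to-I editing, and cDNA T over genomic C for C-to-U editing. If one or both extensions account for the 34 nucleotides, the answer is eight, with corrected boundaries. Otherwise, the stretch remains unassigned pending a wider search.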